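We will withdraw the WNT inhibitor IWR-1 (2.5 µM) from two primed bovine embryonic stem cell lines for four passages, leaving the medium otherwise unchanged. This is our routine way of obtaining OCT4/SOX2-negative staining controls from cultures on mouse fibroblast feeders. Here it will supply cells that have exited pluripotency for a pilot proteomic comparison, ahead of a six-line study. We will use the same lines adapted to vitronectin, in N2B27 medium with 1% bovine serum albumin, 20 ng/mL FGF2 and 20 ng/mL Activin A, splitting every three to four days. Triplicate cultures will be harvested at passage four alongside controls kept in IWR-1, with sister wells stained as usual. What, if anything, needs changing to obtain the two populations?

Removing IWR-1 lifts a block on WNT signalling, but that drives differentiation only if enough WNT is present. Your routine result comes from cultures on fibroblasts, which, besides supporting attachment, secrete signals that include WNT ligands. IWR-1 may be needed there largely to counter the feeders themselves, so moving to vitronectin could remove the stimulus that makes withdrawal work, although results on this differ between labs.

Nothing in the new conditions reliably replaces it. Vitronectin supports adhesion, and N2B27 supplies no WNT. Albumin can stabilize secreted WNT but is not a dependable source. The cells may make enough themselves, but your feeder cultures cannot tell you that. Meanwhile, FGF2 and Activin A at 20 ng/mL actively support primed pluripotency when WNT activity is low.

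Four passages give you 12 to 16 days, ample to clear the inhibitor, but time will not supply a missing signal, and repeated splitting may favour cells that keep self-renewing. There is thus a substantial risk that both arms remain largely OCT4/SOX2-positive, leaving you with a proteomic comparison of tankyrase inhibition instead of pluripotency exit. Staining at harvest would reveal this only after the culture work was done.

Returning to feeders would restore your known conditions, but would add mouse proteins that share many peptides with bovine ones. Supplying the WNT signal directly avoids that, and together with Activin A and FGF2 should push the cells towards mesendoderm.

I would therefore keep vitronectin and your IWR-1 controls, but change the exit arm to IWR-1 withdrawal plus a WNT agonist, starting with about 3 µM CHIR99021, and treat the comparison as WNT-induced exit. Because the dose and timing are untested here, first stain a few wells of each line over one or two passages, then commit the triplicates once you see viable cultures that have lost both OCT4 and SOX2.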